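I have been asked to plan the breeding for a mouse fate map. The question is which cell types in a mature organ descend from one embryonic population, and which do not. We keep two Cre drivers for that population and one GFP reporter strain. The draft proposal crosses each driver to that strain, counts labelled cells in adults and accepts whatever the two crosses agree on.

Both crosses would fail together wherever that strain cannot report. A whole class can vanish this way: with P0-Cre or Wnt1-Cre, CAG-CAT-EGFP can mark surrounding cells but no postnatal olfactory receptor neurons, some of which do appear with P0-Cre and ROSA26-lacZ. The evidence from different groups is mixed, so I must find out how our organ behaves.

I'll therefore order a second reporter now, differing in locus and promoter, and make sure one of the pair is ROSA26-targeted. Each needs two controls. Cre acting at our drivers' stage must recombine it, and germline Cre must label close to all marker-positive cells of each type at our collection age. I'll write “no contribution” only where both conditions are met.

For scoring, I want antibody detection, Cre-negative thresholds and widely spaced sections, tabulated by animal, cell type and reporter. Disagreements go to genomic PCR on sorted negative cells, remembering that an intact allele cannot rule out past Cre. The second driver then goes onto the validated reporter to support the positives, alongside a check for local Cre expression.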